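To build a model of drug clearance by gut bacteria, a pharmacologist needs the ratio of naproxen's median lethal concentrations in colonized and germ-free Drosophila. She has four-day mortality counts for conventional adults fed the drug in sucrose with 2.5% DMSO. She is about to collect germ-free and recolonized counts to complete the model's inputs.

With independent causes, observed mortality is M = v + (1 − v)p, where v is vehicle-group mortality and p is drug mortality. Hence p = (M − v)/(1 − v), which becomes unreliable as v grows. Since 2.5% DMSO alone can kill germ-free adults, ignoring v mimics bacterial clearance, and merely measuring it cannot rescue the curve.

She should therefore shrink v by running every group at 0.25%, using 400× stocks. That level is provisional, so each condition, recolonized included, must survive comparably with and without solvent. Otherwise, she should dilute further before fitting p and taking the ratio.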